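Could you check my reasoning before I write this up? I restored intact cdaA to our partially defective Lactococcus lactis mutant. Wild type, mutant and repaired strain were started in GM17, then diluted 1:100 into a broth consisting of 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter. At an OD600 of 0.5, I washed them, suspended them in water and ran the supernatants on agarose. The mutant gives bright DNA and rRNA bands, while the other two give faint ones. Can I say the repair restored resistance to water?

The amount of nucleic acid that low-c-di-AMP cells release in water depends on the medium they last grew in. A faint lane can mislead when cells are harvested from GM17, heart infusion or salted broth, because these can keep a fragile strain intact even after washing. An apparent repair would then need retesting after growth in unsalted glucose-yeast extract broth.

That is already the broth you used. GM17 served only for your starters, and little of it survived the dilution. The bright mutant lane also shows that your conditions expose the defect, so you can read the gel at face value.

Keep the protocol as it is. Repeat it from independent colonies, harvest at the same density, and load equal volumes from all three strains on one gel. Photograph them at a single exposure that does not saturate the bands. If the pattern holds, report that restoring cdaA brought nucleic acid release back to roughly the wild-type level under these conditions. Describe the difference qualitatively, and give the broth recipe in your methods.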